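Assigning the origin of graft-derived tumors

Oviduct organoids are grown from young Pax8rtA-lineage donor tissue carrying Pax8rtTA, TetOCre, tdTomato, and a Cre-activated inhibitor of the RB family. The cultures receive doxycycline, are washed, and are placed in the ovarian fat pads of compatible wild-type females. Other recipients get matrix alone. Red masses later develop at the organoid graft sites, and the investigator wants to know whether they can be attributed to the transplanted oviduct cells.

Rejecting this experiment because of its driver would confuse the donors with the hosts. Mice carrying Pax8rtTA;TetOCre recombine in thymic epithelium without doxycycline, and RB family inactivation there can cause fatal overgrowth. Such animals need their thymi examined, especially when untreated. These recipients, however, are wild type, so their thymic epithelium contains neither Cre nor the conditional allele. Proceed with the usual analysis. Section the masses, confirm that tdTomato coincides with an epithelial marker, and compare with matrix-only sites. Labeled tumors can be assigned to the graft.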